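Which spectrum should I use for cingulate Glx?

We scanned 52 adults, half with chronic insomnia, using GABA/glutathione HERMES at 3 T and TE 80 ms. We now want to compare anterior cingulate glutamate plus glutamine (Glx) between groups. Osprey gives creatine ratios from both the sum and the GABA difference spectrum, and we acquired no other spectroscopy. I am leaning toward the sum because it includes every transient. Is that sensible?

Best answer: I would prespecify the difference spectrum, keep the sum as a sensitivity analysis, and call the result exploratory.

Both spectra use every transient. Yet in the adult cingulate, expect a between-subject coefficient of variation (CV, or SD/mean) of roughly 20–25% from the sum, 10–17% from the difference and 6–8% from short-TE PRESS. Sum Glx can also track linewidth, so poorer shims in one group could pass for an insomnia effect.

Lower scatter does not establish accuracy. Neither HERMES estimate reliably ranks people as PRESS does, and a conversion factor leaves their order untouched.

Before unblinding, calculate each estimate's CV and its correlation with linewidth, separately for each scanner. Inspect frequency drift, which alters Glx co-editing in the difference spectrum. Then compare spectral quality between groups and adjust your comparison for linewidth and scanner. Never pool the two estimates.

Findings are mixed across labs, so let those checks show whether the pattern holds for you. Next time, add short-TE PRESS in the same voxel as your primary measure.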